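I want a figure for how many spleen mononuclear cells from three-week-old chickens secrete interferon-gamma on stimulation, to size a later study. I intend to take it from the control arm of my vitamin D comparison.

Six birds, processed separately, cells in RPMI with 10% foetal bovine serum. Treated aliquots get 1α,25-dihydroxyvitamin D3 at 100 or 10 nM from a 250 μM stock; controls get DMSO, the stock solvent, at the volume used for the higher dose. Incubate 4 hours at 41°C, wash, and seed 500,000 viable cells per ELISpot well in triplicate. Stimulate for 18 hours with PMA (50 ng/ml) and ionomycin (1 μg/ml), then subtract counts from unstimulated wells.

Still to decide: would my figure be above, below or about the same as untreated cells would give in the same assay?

The only thing separating your controls from untreated cells is the DMSO, which can suppress cytokine secretion at around a percent. Going from 250 μM to 100 nM is a 2,500-fold dilution, so your controls see 0.04%. That is below the 0.1% routinely tolerated by lymphocytes, lasts only four hours and is washed out before stimulation. Seeding by viable count also corrects for any cells lost by then. I can't see it shifting the result appreciably.

The other thing to consider is crowding, since PMA and ionomycin are strong stimuli and 500,000 cells could give merging spots. This would take roughly one or two responders per thousand cells, which is possible, although young chickens may respond less than that. It would affect untreated cells equally, so it doesn't alter the comparison, and you would see it on the membrane. A fourfold dilution alongside would cover it.

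Your figure should be about the same as untreated cells would give in the same assay, so the control arm is fine to use. Double the background-subtracted mean count to get spot-forming cells per million, and use the variation among the six birds to size a study with the same stimulus.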